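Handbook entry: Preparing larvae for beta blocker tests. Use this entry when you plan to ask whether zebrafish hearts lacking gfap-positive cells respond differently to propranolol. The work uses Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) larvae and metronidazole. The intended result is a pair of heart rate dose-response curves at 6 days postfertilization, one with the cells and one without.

1. Inject foil-wrapped 10 mM metronidazole solution into the caudal vein on days 3 to 5, with DMSO-injected controls. This kills the cardiac cells, whereas immersion confounds the curves with central nervous system ablation.
2. Accept only larvae with diminished heart mCherry and retinal mCherry matching controls. Check each one, since retinal sparing is supported only by modest fluorescence data from potentially prescreened fish.
3. Laser-ablate the same cells in other larvae on day 5, using gfap-negative cardiac sites for controls. This separates cell loss from metronidazole toxicity and neural ablation.
4. Test propranolol on day 6, and report curve shifts shared by both ablations.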